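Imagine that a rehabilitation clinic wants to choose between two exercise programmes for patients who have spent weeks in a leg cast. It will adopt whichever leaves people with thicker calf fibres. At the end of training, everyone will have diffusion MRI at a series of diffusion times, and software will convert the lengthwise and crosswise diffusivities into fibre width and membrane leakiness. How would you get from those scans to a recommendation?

You might accept the software's widths because they look like muscle. But feed the random permeable barrier model random, plausible parameters, and those look like muscle too.

Ask what it used for free diffusivity, D0. Often that is simply the lengthwise diffusivity. Set D0 too high and fibres come out narrow and leaky. Set it too low and they come out broad and tight. On simulated signals, expect an excess of 0.3 µm²/ms to cost roughly 30 µm, and an equal shortfall to add roughly 100. Your two groups needn't share the same error.

So fit the muscle-averaged crosswise curves with D0, τ and ζ all free. Get your own average ratio of D0 to lengthwise diffusivity, because ratios from healthy legs aren't established for wasted ones. Now fix D0 at the lengthwise value, then at your ratio, then lower, and calculate width, 2√(D0·τ)/ζ, each time.

Give leakiness no vote. It is poorly recovered, and once you restrict the time scale τ, it mainly reflects D0.

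If one programme leads in all four fits, recommend it and show how its lead varies. If the lead changes hands, tell the clinic to choose on other evidence.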